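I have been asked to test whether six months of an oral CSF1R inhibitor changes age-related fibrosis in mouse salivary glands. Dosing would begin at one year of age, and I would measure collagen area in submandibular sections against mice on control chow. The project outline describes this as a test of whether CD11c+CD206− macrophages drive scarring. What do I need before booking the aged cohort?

A rushed report could credit CD11c+ cells with an effect of losing CD206+ macrophages too. Brief anti-CSF1R strongly depletes CD11c+CD206− cells in adult mouse submandibular glands, while CD206+ survival varies by laboratory. Months of another inhibitor in old mice need their own check.

I need a pilot matching my drug, duration and starting age, with control chow alongside. I'll count both subsets using flow beads and stained sections, since percentages can mask depletion. If both decline, I won't single out either. I'll budget for that outcome and book the pilot first.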